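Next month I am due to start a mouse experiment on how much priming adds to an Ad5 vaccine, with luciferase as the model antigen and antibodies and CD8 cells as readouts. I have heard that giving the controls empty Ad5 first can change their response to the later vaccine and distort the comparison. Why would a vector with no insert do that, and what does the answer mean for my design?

I have been reading "empty" as "inert", but the particle is still Ad5, and the mouse becomes immune to it. My vaccine then arrives in that same vector. That earlier exposure changes the response, usually reducing or abolishing antibodies and CD8 cells against the encoded antigen. How much depends on the vector immunity, vaccine dose and route. With my controls held down, I would give the prime too much credit.

This reasoning doesn't cover everything. In CB6F1 mice, earlier Ad5 raises binding antibodies to Friend virus antigens two weeks after vaccination, even when CD8 responses vanish, and the reason is unknown. Results also vary among labs, so I need to measure what happens with luciferase.

That calls for four groups: two vaccine doses, buffer before vaccine, empty Ad5 before vaccine, and buffer throughout. I'll sample a fortnight after the second injection and at the end. For each readout, I'll estimate empty-first minus buffer-first, with a confidence interval and a two-sided test. My headline figure will be two doses minus buffer-first.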